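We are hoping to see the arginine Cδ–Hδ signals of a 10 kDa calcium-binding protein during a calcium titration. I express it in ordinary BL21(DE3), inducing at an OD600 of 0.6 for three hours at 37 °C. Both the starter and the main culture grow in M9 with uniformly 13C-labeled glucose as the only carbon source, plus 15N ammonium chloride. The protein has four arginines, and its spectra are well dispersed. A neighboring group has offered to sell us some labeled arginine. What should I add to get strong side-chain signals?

You can use your medium as it stands and decline the offer.

Arginine dose matters when non-auxotrophic cells are fed labeled arginine in otherwise unlabeled medium. Their own synthesis then dilutes the label, and incorporation tends to remain low up to about 40 mg/L, exceeding 85% only at 80–120 mg/L. Experience varies between labs, so anyone using that approach should measure incorporation.

Your only carbon source is 13C glucose. The arginine your cells make is therefore already labeled, at essentially the enrichment of the glucose, and there is no unlabeled supply to overcome.

Inoculate from the labeled starter, grow to an OD600 of 0.6, induce for three hours and purify as usual. Confirm overall enrichment by comparing the intact mass with the value calculated for full 13C and 15N labeling. Then record a 1H–13C HSQC and look near 43.5 ppm in carbon and 3.1 ppm in proton. A constant-time version will remove the splitting from neighboring carbons. Once you have assigned those peaks, begin the titration.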